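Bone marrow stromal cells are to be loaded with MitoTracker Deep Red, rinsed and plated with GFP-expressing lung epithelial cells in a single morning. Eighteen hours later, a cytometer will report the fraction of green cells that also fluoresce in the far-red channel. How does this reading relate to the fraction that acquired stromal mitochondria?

Let T be the fraction receiving mitochondria and L the chance that any other recipient turns positive from escaped dye. Ignoring autofluorescence, the reading is T + (1 − T)L. When transfer is rare, L can dominate.

Rinsing removes external dye, but L depends on dye still leaving the donors, which declines with time. Therefore, stain the day before, wash five times, rest the attached donors in dye-free medium for about 24 hours, and wash twice at harvest. The reading then approaches T. Evidence for this interval is limited, so check that filtered donor-conditioned medium leaves recipients unstained.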